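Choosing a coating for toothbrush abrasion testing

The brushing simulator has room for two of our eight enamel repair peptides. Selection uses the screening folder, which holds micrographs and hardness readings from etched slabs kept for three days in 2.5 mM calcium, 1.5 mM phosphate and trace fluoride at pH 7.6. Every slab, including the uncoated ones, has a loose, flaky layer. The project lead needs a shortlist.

A shortlist drawn from this folder could discard the best peptide, because such strongly supersaturated buffer probably deposits mineral indiscriminately.

1. Rescreen all eight in artificial saliva for about six days, refreshing it daily, because slower deposition lets a coating direct growth.

2. Include uncoated and unmodified-peptide slabs. Evidence for this remedy is narrow, so verify that they gain little mineral.

3. Require aligned crystals joined to the enamel in cross-section, since loose precipitate is not repair.

4. Advance the two qualifying peptides with the highest hardness recovery, (treated − etched)/(sound − etched), so that brushing tests rebuilt enamel.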